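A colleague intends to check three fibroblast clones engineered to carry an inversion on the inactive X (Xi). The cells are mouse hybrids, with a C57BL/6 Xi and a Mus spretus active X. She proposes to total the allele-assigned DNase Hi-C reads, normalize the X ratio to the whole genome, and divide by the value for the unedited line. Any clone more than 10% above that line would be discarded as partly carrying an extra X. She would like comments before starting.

Normalizing total coverage to the parent assumes that both lines share the same bias, and they may not. Same-chromosome pairs overcount the Xi in these data by about 10–20%, sometimes more in edited clones than in their parent. Her cutoff could therefore eliminate good clones.

She should count only ends of pairs that bridge different chromosomes, then calculate (C57BL/6 X ÷ spretus X) ÷ (C57BL/6 genome ÷ spretus genome) within each library. I recommend making that change and keeping every clone unless genomic DNA and chromosome counts confirm a gain.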